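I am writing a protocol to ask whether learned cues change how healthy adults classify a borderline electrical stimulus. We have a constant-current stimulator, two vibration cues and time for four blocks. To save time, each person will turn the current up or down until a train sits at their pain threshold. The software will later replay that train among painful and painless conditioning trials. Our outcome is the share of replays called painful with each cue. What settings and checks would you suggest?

The most important change is to make the replay weaker than the train people choose. Stimuli probably hurt less when controlled and anticipated, and the surrounding painful trials may sensitize people. Even a shortened train at a below-threshold setting can hurt on most test trials.

1. Collect ratings from −50 for no sensation, through 0 for pain threshold, to +50 for the worst imaginable pain.
2. Make the adjustment period resemble testing, with a neutral vibration accompanying each train.
3. Have each person set a five-pulse train to −5 or lower. Pulses of 0.5 ms with 5 ms gaps are workable.
4. Hold that current, and begin with one pulse for painless trials, seven for painful trials and no more than three for tests.
5. Pilot with the software mixing tests unpredictably among conditioning trials. For each cue, divide the number of tests rated above zero by the number delivered. The two proportions should average near 50%. Give this step the most care, because three pulses may well be too many.
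6. If the average is high, try two pulses or a target of −10. Neither adjustment has been validated, so repeat the pilot. Check that the painful train still hurts, and lengthen it if needed.
7. Recalibrate between blocks, always giving both cues the same test stimulus. Log current, mean ratings and proportion painful by block. Recalibration follows drift but leaves the bias in place. If currents and ratings rise together, suspect that people are overcorrecting.

Estimate conditioning from each person's difference between cues, since distance from 50% also reflects calibration.

The evidence is limited and comes mainly from healthy young women receiving vibration cues. The cause is unsettled, so let your own pilot determine the correction, particularly if you change pulse timing, recruit patients or switch to a computer-run staircase.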